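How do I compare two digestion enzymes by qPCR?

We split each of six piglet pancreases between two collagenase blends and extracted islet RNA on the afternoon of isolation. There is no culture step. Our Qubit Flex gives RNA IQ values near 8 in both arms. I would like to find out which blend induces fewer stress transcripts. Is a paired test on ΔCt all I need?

Pairing is right, but first establish that the RNA is usable. Freshly isolated piglet islets carry RNase-rich acinar tissue, so expect an RNA integrity number (RIN) near 2 until you show otherwise. IQ can look respectable on RNA that damaged, and the Flex reads the same dyes as other Qubits. If one blend leaves more acinar tissue, unequal transcript decay could resemble a stress response even after normalization.

Put all twelve extracts on a TapeStation or Bioanalyzer. Conventionally, 7 or above is good, 5 to 7 calls for caution, and below 5 fails. Both arms must be adequate and alike. Then plot raw reference Ct against RIN at equal input. With perfect efficiency, a three-cycle delay means eightfold less amplifiable template.

Recollect or exclude failures. If everything fails and isolation day is essential, use short amplicons and call the comparison exploratory. Report RIN and exclusions for each arm. The case against IQ rests on little data, so check it against RIN and Ct yourself, including both intact and ruined extracts.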